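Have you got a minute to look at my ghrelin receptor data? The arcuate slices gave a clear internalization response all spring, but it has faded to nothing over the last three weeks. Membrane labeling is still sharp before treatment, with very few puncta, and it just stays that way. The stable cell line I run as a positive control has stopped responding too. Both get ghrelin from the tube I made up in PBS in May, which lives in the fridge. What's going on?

Your ghrelin has almost certainly gone off. It's the reagent both systems share, and sharp membrane labeling that never moves is what you'd expect from healthy receptors seeing no active agonist. Ghrelin needs its octanoyl group to activate the receptor, and that ester hydrolyzes in neutral solution, leaving des-acyl ghrelin, which is essentially inactive at your receptor at normal doses. Weeks in PBS also allow peptide to stick to the tube.

Get a fresh vial of acylated ghrelin and test it on the cell line before using more mice. Compare vehicle, old stock and new stock at 100 nM for 30 to 60 minutes at 37°C, or your usual conditions. If only the new stock works, you can go straight back to slices.

Make the replacement at 100 µM or more in mildly acidic water, around pH 4 to 5, and freeze single-use aliquots in low-binding tubes at minus 80°C. Dilute just before use, with 0.1% BSA if your setup allows, and discard leftovers.

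Should fresh peptide also fail, try the stable nonpeptide agonist MK-677. A response would point back to peptide handling, while none would send me to shared buffers and the actual incubation temperature.

Treat the last three weeks as failed runs, and plot earlier responses by date, since the effective dose was probably falling before you noticed.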